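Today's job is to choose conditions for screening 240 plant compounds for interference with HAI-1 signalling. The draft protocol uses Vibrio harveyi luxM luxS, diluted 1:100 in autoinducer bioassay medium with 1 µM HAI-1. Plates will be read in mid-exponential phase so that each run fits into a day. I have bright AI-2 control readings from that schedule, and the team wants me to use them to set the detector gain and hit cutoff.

Any cutoff depends on how much light there is to lose. At that hour, HAI-1 will be nearly the only signal, since the cells' own CAI-1 comes mostly near stationary phase. With two receptor types still driving the relay, I should budget for roughly 0.1% of the light from equimolar AI-2. Settings borrowed from AI-2 could leave the entire screen at background. Bright overnight HAI-1 wells wouldn't reassure me, as CAI-1 may be helping there.

A better window may be the approximate doubling that 0.1 µM D-HAI-1 gives on top of 0.1–0.25 µM AI-2. I'll divide blank-corrected light by optical density to get R, then define the window as R(both) − R(AI-2). Each compound needs an AI-2-only well too, so I can spot general dimming.

This pattern hasn't held in every lab. Before committing compounds, I'll run replicate wells of vehicle, each signal and the pair, reading early and late. The gain will come from the mixture, and the cutoff from the window and its scatter.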